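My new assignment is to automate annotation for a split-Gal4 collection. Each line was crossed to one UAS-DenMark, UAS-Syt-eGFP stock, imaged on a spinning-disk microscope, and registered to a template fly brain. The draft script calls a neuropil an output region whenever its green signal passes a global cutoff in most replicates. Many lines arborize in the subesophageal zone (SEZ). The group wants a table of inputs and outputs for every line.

The shared stock is my weak point. It can give aberrant green SEZ signal, apparently without Gal4, so split-Gal4 specificity won't protect us. Requiring agreement among replicates would let that error straight through, line after line.

First I need progeny from this stock crossed to flies with neither driver half. They should be stained and imaged beside experimental brains at the same settings, then registered identically. Their variation at each location will replace the global cutoff in every neuropil. While that cross develops, I'll compare unrelated lines and flag any recurring SEZ pattern.

An output call will require signal clearly above the controls that also follows branches mapped separately with a membrane marker. I'll verify this in individual slices, since projections create false overlaps. Borderline lines get tagged Bruchpilot-short, with its own driverless comparison.

Masking the SEZ would lose real terminals, so its output entries will read "unresolved" for now. The evidence for this artifact is slim and unquantified. If our controls show nothing there, I can drop the flag.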